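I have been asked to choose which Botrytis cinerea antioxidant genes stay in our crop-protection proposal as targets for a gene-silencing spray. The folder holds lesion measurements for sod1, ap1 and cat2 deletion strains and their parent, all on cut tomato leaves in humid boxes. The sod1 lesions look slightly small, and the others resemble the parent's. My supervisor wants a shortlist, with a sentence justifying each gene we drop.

Dropping a gene means claiming that the fungus can infect without it, and this folder cannot support that. Detached tomato leaves can largely hide defects that ROS-detoxification mutants show on attached leaves of other hosts. AP1 is an easy gene to discard wrongly this way. I need a host panel before I rank anything.

First I will confirm that independent transformants agree and that unstressed germination and growth are normal. Otherwise I might be ranking general sickness.

Then I will inoculate all strains simultaneously on tomato and on attached bean, Nicotiana benthamiana and Arabidopsis, since any one host can miss something. That takes three runs, five plants per host and at least three inoculations per plant and strain.

I want ungerminated conidia at 100,000/mL, because pregermination makes them more ROS-tolerant. Bean and tomato get 20 µL droplets in Gamborg's B5 with 25 mM glucose. Arabidopsis gets B5 with 50 mM glucose and 0.3% agar. N. benthamiana gets spore-bearing water-agar plugs over 10 µL of the bean medium.

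At 48–60 hours I will record the fraction of inoculations forming lesions, subtract droplet area from infected area, and divide by the parent's mean for that host and run. I will fit strain, host and strain × host, accounting for run and plant. A supported interaction means ranking within each host.

The proposal also blames host ROS, so I need normal and RBOHD activation-impaired Arabidopsis. The knockout would bring altered growth and hormones. Because the parent benefits slightly too, I will calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. R above one supports preferential rescue, probably partial.

Evidence for the host ranking is thin, and detachment could explain it. I can check with attached and detached tomato leaves. Any gene I drop will be labelled dispensable only in the assays tested.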